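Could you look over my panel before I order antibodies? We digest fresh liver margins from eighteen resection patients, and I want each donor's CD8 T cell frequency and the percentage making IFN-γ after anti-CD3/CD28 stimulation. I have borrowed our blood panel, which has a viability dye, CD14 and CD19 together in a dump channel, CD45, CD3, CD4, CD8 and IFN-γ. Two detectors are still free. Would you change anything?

Yes, move CD14 to whichever free detector has less spillover spread. Genuine liver CD8 T cells can carry CD14, apparently picked up from myeloid cells, and they are especially strong cytokine producers. Your dump could remove around a tenth of CD8 cells, and nearly half in some donors.

Keep dumping CD19, block Fc receptors, and preferably order an Fc-silenced CD14 antibody. Gate lymphocytes, strict singlets, live cells, then CD45-positive, CD19-negative, CD3-positive, CD8-positive, CD4-negative events. Scatter and CD3 will remove the monocytes. Only then display CD14, using a fluorescence-minus-one boundary.

Report the total and both subsets, including unstimulated values, since background subtraction hides constitutive production. If f is the CD14-positive fraction, and p and q are the IFN-γ-positive proportions with and without CD14, the total response is fp + (1 − f)q. Dumping would understate it by f(p − q).

To check for doublets, confirm that both subsets match in size, CD45 and T-cell receptor staining. Labs disagree on how common these cells are, so measure f in every donor before culture, which can raise it.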